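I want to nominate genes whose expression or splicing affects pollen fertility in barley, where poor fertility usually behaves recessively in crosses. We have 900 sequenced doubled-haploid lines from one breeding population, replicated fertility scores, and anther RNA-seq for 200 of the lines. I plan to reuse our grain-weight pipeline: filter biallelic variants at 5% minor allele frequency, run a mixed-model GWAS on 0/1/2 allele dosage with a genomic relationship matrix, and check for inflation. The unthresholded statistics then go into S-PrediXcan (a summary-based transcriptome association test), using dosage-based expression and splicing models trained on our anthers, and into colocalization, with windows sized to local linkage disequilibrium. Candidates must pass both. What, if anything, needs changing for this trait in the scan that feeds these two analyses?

The obvious worry is that you're fitting an additive model to a recessive trait. That can cost power because additive coding puts heterozygotes halfway between the homozygotes, when they really resemble the fertile one. But these are doubled haploids, so apart from the odd residual or miscalled heterozygote, every genotype is 0 or 2. Recessive coding would turn those into 0 and 1, which is the same predictor rescaled, with the same test statistic. There's no heterozygous class from which to estimate dominance, either.

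Does anything break downstream? S-PrediXcan combines per-allele association statistics with per-allele expression or splicing weights, so dosage in both is the match it needs. Your models come from anthers of the same population, which gives you the relevant tissue and matching linkage disequilibrium. Having 200 lines will limit power for weak regulatory effects, but changing the scan wouldn't recover those.

What about the frequency filter, given that damaging recessive alleles can be rare? In an outbred sample of 900, a 5% allele would give you only about two homozygotes. Here it gives about 45, with about ten expected in the RNA-seq subset. Below that, you'd have very few lines from which to learn an allele's effect on expression, so relaxing the filter would buy little for candidates that must pass both analyses.

That leaves relatedness and long haplotypes. The relationship matrix and inflation check address the first, and your windows allow for the second. Tightly linked genes may still pass together, but you're nominating candidates, so that limit on resolution doesn't defeat the purpose.

So nothing in the scan needs changing for this trait. I'd run the grain-weight pipeline as planned, with the 0/1/2 coding.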